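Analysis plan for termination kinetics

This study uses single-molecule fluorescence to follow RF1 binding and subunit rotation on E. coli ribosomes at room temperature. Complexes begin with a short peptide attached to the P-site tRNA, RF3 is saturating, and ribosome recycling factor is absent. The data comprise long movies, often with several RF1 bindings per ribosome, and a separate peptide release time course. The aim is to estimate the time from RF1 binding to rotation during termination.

Only each ribosome's first, peptide-releasing binding will enter the primary estimate, with bleached traces treated as censored. Later bindings will be analyzed separately because they skip a slow, RF3-independent activation that precedes the first rotation. Adding peptide release time to those later dwells could underestimate the wait tenfold. For very short peptides, we anticipate about 30 s at 20°C but only about 1 s at 30°C, so we will control and log sample temperature. These expectations rest on short peptides and one stop codon, and our own first-binding measurements will take precedence.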